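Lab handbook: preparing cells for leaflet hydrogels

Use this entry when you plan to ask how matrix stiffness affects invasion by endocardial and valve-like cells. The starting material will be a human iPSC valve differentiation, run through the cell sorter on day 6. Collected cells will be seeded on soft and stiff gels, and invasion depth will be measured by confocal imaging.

1. Try seeding the live CD144+ LEPR+ CLDN5− fraction. The full endothelial pool also contains CLDN5+ cells, and in fetal heart CLDN5 marks vessels while LEPR marks endocardium.
2. Leave NPR3 out of the gate, because its RNA is undetected in fetal valve endothelium.
3. Reserve CLDN5+ cells and total CD144+ cells for qPCR, because enrichment by this gate is unproven.
4. Interpret invasion as that of endocardial-enriched cells only if your fraction has more ADGRG6, ART4 and TMEM108 and less PDGFB, A2M and PREX2 than both reserves.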